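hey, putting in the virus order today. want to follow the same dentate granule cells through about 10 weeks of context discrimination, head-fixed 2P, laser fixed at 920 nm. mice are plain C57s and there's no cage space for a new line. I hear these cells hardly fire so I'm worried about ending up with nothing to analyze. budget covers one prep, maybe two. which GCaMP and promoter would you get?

I'd get AAV1-Syn-GCaMP6f. It excites well at 920 nm and works in plain C57s. You'll miss more small events, but strongly expressed jGCaMP8s or GCaMP6s in granule cells can cause seizures, often around weeks six to eight, and rising excitability could pass for learning. GCaMP6f looks safer, though the evidence is limited. Don't assume either promoter is safe. CaMKII reduces interneuron labeling, but can still label mossy cells, so identify granule cells by position and size either way.

Buy one prep and pilot two or three dilutions, roughly 1 to 5 x 10^12 vg/mL, injecting 100 to 200 nL. Start imaging at three to four weeks, run the full duration with implants, and choose the lowest dose giving usable signal without filled nuclei. Add 24 to 48 hours of video EEG weekly, since imaging can miss seizures. If you need a slow indicator, pilot it at lower doses still. AAV can also kill newborn granule cells, which matters for context discrimination, so match doses across groups, and include untrained controls at the same time after injection.

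Sparse firing is normal, and often only around 5 to 10 percent of cells are active in a session. Image several hundred per field, record for 20 to 30 minutes, and let the mice run.

Silent cells are dim and hard to track, so if you buy a second virus, make it a dilute red nuclear marker. Check its brightness at 920 nm first, as red proteins excite weakly there. Register days on anatomy, because activity-based detection will miss the quiet cells.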